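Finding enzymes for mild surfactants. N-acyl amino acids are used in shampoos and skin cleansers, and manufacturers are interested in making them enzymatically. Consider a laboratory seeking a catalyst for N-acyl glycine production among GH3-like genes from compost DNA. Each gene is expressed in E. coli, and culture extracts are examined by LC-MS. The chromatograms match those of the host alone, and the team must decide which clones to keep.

Blank profiles arise both from unsuitable enzymes and from capable ones that make nothing detectable in living cells, perhaps for lack of free fatty acid. Clones should therefore be judged first in crude lysate. Supply glycine, ATP, Mg²⁺ and fatty acid sonicated with Triton X-100, incubate at pH 8 and 30°C for 30–60 minutes, and compare extracted products with an empty-vector reaction. Always include non-hydroxylated acids such as palmitate, since the 3-hydroxy acids of natural aminolipids can give far weaker signals. These conditions derive from ornithine acylation and may need adjusting for glycine.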